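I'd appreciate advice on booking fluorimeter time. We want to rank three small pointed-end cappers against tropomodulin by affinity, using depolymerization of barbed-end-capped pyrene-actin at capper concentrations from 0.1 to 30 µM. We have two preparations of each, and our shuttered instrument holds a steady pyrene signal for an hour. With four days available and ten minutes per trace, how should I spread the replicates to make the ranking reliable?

Photobleaching is what people generally fear in a decay assay, but an hour of stable signal amply covers your traces.

The larger issue is that all four days examine a reversible process in a single direction. Inhibitors can fall in one order when they oppose removal and in another when they oppose addition. More repeats will tighten the first ordering without ever exposing the second.

Your design ranks the ability to hold subunits on. A candidate that mainly keeps new ones off would land at the bottom, with convincing error bars, and be mislabeled a poor binder. Some small cappers need about 8 µM to slow depolymerization yet only tens of nanomolar to inhibit elongation. They appear roughly 60-fold weaker than tropomodulin in the first assay and outperform it in the second. The cause is unknown and the evidence is limited to one family, so yours need testing individually.

I would give two days to each assay, using a different preparation on each day. For elongation, incubate the capper with 0.8 µM F-actin and 8 nM capping protein, add 2 µM monomer (8% labeled), and take the initial slope. Begin at a few nanomolar, since even your present lowest dose could be above the midpoint, and include tropomodulin in both assays.

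Normalize to each assay's capper-free control and fit r = 1 − A·c/(K + c), where r is relative rate, c is concentration, A is maximal inhibition and K is the midpoint. Then publish two rankings, using apparent dissociation constants for growth and half-maximal inhibitory concentrations for loss.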